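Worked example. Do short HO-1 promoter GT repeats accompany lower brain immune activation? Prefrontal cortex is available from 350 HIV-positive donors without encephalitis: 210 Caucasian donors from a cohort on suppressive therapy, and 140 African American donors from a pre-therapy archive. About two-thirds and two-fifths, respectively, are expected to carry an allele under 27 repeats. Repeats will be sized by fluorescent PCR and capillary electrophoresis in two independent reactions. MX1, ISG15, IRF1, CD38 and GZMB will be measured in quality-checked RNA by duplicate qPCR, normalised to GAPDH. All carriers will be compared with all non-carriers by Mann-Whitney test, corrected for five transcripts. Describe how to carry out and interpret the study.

Compare carriers with non-carriers within each cohort, because the pooled test could show lower activation in carriers even if the repeat does nothing.

Would differing allele frequencies really matter? They would only if the cohorts also differed in expression, and here they very probably do, since untreated HIV raises interferon-response and T-cell activation transcripts. We expect 140 treated and 56 untreated carriers, against 70 treated and 84 untreated non-carriers. Thus about 29% of carriers are untreated, compared with 55% of non-carriers. That imbalance pushes directly towards the hypothesised result, and correcting for five transcripts does not remove it.

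Size the repeats and run the qPCR as planned, blinded and with both cohorts mixed across plates. Then use a cohort-stratified rank test, such as van Elteren's, or regress normalised log expression on carrier status and cohort, retaining the five-test correction. Lower expression in carriers within cohorts would support an association, whereas a difference that disappears on stratification would indicate confounding. Because ancestry and treatment coincide here, neither can be singled out to explain differences between cohorts.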